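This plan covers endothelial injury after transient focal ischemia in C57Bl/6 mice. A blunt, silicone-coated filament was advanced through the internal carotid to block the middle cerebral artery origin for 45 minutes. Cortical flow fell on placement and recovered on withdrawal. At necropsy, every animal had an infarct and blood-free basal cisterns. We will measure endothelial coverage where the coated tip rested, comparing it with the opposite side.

Sampling will center on the carotid bifurcation, as usual. Collection from the carotid canal is needed when seeking a perforation, because in this strain a perforating filament usually appears to exit near the sharp bend just inside the skull. Here, reversible occlusion and clean cisterns indicate that the filament followed the lumen to its target.

We will collect both bifurcations with their adjoining segments, stain matched sections for CD31, and measure the percentage of lumen perimeter covered. A blinded observer will score them, and sides will be compared within each mouse.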